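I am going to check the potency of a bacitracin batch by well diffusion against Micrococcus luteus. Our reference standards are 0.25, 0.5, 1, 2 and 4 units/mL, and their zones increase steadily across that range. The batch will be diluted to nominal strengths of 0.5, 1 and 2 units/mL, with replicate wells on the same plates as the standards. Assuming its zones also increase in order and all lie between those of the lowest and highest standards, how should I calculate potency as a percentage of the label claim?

Fit zone diameter against the logarithm of the standard concentration, and read your samples from that line. This ordinary calculation suits your data.

A rising fit would be wrong if zones shrank or disappeared as the dose increased. One cyclic peptide antibiotic does that in agar wells, for unknown reasons, which is why new peptides are screened over several orders of magnitude. Your standards and sample dilutions both rise throughout the interval you will use, so there is no decline to map and no blank to explain.

1. Load equal volumes of standards and samples in the same diluent, spread the replicates across plates of even depth, and incubate them together.

2. Measure every diameter in the same way, apply your procedure's usual correction for differences between plates, and average the replicates.

3. Fit d = a + b × log10(C) to the standards, where d is diameter and C is concentration. Check that the residuals meet your usual requirements for linearity.

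4. Plot sample diameters against log nominal concentration, and apply your normal test of parallelism with the standard line. Parallel lines mean that one potency ratio describes all three dilutions.

5. Convert each sample diameter to a measured concentration with C = 10^((d − a)/b). Use the line only between 0.25 and 4 units/mL, because it says nothing about doses outside that interval.

6. Divide each measured concentration by its nominal concentration. Take the geometric mean of the three ratios and multiply by 100 to obtain the percentage of label claim. If you also need the strength of the undiluted solution, multiply each measured concentration by its dilution factor.

7. Calculate confidence limits from your replicates as your procedure specifies.

You do not need a wider dose search. Once the routine validity checks pass, report the potency from this fit and judge the batch against its specification.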